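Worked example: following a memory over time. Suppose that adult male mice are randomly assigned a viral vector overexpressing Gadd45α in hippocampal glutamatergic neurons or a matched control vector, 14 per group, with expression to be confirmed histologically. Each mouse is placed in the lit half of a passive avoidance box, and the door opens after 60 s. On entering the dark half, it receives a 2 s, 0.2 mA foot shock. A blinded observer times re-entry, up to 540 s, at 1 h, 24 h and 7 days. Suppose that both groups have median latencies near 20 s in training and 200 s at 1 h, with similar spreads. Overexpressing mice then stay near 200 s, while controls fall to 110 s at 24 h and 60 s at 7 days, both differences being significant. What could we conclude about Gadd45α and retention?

Re-entry latency measures reluctance to enter the dark compartment, which depends on memory but also on shock sensitivity, anxiety and movement. If Gadd45α had no effect on memory and simply made the shock more painful, overexpressing mice should already avoid more strongly at 1 h. Instead, both groups sit near 200 s with similar spreads, well below the 540 s ceiling that might conceal a difference. A pain effect large enough to produce a later threefold gap while leaving that first test untouched is unlikely. Likewise, sluggishness or altered dark preference should have appeared in the matching training latencies.

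Repeated testing also deserves thought, because each unshocked re-entry can teach a mouse that the compartment is safe. With a mild shock, some of the controls' decline could be extinction. However, exposure is brief, the schedule is identical, and the groups separate after only one such test. This limits claims about why avoidance persists, without undermining the difference itself.

Provided histology confirms expression, the result supports the conclusion that Gadd45α overexpression in hippocampal glutamatergic neurons improves retention of passive avoidance at 24 h and 7 days, with no evident change in acquisition or 1 h memory. Stronger consolidation is a reasonable explanation, although distinguishing it from resistance to extinction would require separate groups tested only once at each delay.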